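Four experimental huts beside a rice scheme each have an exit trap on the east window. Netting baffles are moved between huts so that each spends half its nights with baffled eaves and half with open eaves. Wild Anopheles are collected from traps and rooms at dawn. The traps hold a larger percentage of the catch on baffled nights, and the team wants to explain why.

Suppose E mosquitoes enter, L escape and T are trapped, leaving R = E − L − T indoors. The share T/(T+R) has odds T/R, so, comparing baffled with open eaves:

Odds ratio = trap ratio ÷ room ratio.

Halving R therefore lifts a 50% share to 67% without trapping anything extra. Estimate both ratios per hut-night, with intervals, before proposing a mechanism. Rising T with a sustained total makes diversion plausible. Flat or falling T with falling R shows fewer indoors, possibly because baffles reduced E. Findings differ between laboratories, so check your own counts.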